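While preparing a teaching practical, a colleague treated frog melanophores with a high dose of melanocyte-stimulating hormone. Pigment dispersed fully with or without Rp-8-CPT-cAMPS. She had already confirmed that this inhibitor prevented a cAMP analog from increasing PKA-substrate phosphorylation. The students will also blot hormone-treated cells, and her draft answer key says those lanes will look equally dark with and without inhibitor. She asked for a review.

Change the key to predict a fainter inhibitor lane that remains above basal. Full dispersion shows only that enough PKA stayed active to move pigment. Many other substrates contribute to the lane, and they can lose phosphorylation without affecting that endpoint.

Evidence from other cells cannot fix the size of the drop, so try it before class. Choose hormone and analog doses giving similar band intensities, subtract basal signals, and calculate 1 − (inhibited increase)/(control increase). Also score dispersion across hormone dilutions, where a hidden rightward shift could emerge.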